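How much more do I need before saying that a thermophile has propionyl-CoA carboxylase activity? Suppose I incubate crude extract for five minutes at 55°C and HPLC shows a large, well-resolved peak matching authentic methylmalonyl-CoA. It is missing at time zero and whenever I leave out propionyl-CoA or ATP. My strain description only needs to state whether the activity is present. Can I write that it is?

Calling this inconclusive just because the assay was hot would throw away a good positive. A clear, substrate-dependent thioester peak is enough to show activity.

The time to worry is when little or no thioester appears. There is some thin evidence, from one thermophile's crude extract, that the enzyme can then still yield labeled free methylmalonate from [¹³C]bicarbonate, possibly because the thioester hydrolyzes and possibly because activity is low. Since CoA-based detection misses free acid, someone with a blank trace should check recovery of added methylmalonyl-CoA before trusting it.

You would have a large peak that matches the standard, develops during incubation, and requires both propionyl-CoA and ATP. Enough product plainly forms and survives to be seen, and losing some could not undo that finding. Recovery and linearity with time and protein would matter if you wanted a specific activity, but your claim is only that the reaction occurs.

Show the chromatogram alongside the standard and controls, give the assay conditions, and write that the activity is present.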